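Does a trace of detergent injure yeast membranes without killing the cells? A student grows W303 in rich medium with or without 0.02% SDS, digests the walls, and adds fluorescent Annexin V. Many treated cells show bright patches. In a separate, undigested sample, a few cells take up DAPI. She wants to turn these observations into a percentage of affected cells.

Most people would count every patched cell. However, healthy yeast expose phosphatidylserine at bud scars, so positives = scar-only cells + cells with patches elsewhere. To isolate the last term, co-stain with Calcofluor white. Discard patches on chitin rings (scars), retain those on chitin spots (wounds), and divide qualifying cells by all cells scored. Evidence is thin, so confirm that untreated patches favor rings.

Dye entry requires an open wound, and calcium-dependent repair apparently closes most too soon. Compare DAPI uptake with and without 20 mM EGTA in both treated and untreated cells.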